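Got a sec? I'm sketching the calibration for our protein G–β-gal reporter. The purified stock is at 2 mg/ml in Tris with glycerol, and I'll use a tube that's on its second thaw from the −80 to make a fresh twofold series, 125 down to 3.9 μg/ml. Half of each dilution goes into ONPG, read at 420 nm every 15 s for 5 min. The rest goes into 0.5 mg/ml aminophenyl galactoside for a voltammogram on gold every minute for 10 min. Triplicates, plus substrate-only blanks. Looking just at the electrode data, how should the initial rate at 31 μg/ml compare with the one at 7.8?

Let's start with what the electrode sees. The enzyme releases aminophenol, whose oxidation current tracks its concentration, so current gained per minute measures the rate. With the same starting substrate, that rate is proportional to enzyme concentration.

Could the second thaw spoil this? β-galactosidase in glycerol generally tolerates a couple of thaws, and all our dilutions come from one tube. Even a 20% activity loss would lower both rates equally and cancel from the ratio.

Next we should consider substrate supply. We have about 1.8 mM, and the stronger dilutions could consume much of that within ten minutes, depending on mixing volumes and specific activity. A line fitted through the whole run would then understate the ratio. We want initial rates, though, and the top of the series is more exposed than this pair. We should fit only the early straight portion, diluting both samples further if 31 μg/ml bends within the first few scans. Protein and oxidation products can also foul gold, but that should be modest over those early scans if each run starts with a clean surface.

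So we expect the initial rate at 31 μg/ml to be about four times that at 7.8 μg/ml, after subtracting the substrate-only blank.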